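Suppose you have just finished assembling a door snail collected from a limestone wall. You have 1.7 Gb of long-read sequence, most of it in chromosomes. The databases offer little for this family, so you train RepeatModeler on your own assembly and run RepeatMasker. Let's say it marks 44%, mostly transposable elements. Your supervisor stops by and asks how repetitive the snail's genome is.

Genomes accumulate repeats in two main ways. Mobile elements scatter copies around, while processes such as unequal crossing over build rows of adjacent copies, sometimes over 100 kb long. Your library was designed for the scattered kind, and RepeatMasker adds rows with short units. Who looked for rows with long units? So far, nobody has looked properly, and you might be missing most of the tandem DNA.

So copy the assembly and turn its interspersed repeats into Ns. Give that copy to Tandem Repeats Finder, with the settings on the board: `2 7 7 80 10 50 500 -d -h -l 10`. Put both programs' hits into zero-based BED, merge them so each base counts once, and divide by 1.7 Gb. That answers your supervisor, and those same intervals are what you softmask in the original.

Could the answer jump by twenty points or more? Yes, though we know too little to expect that of every snail. Check the leftovers with self dot plots. And if you're asked about LINEs, run a second pipeline and give a range, because pipelines can agree on the interspersed total and still disagree on its members.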